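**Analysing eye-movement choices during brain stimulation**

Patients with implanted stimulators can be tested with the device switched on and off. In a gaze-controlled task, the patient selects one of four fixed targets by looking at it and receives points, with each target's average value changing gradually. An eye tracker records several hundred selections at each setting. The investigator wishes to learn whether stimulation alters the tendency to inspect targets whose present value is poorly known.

Any such analysis must separate curiosity from habit. Selections tend to recur over several trials regardless of reward, and recently selected targets are also the best known. A model that rewards only immediate repetition therefore attributes the remaining habit to uncertainty avoidance. Should stimulation reduce both habit and exploration, the two changes may appear to cancel.

The remedy is a decaying choice trace, H. Start it at zero in each session. After every selection, move the chosen target's trace a fraction α towards one, and all others the same fraction towards zero. Using values from before each selection, fit

P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].

Here μ is the Kalman reward estimate, β is inverse temperature, and U counts the different targets selected since i last was, with three assigned to untried targets. Estimate hierarchical stimulation shifts in β, φ, ρ and logit α, so that habit can change in both strength and duration. The shift in φ answers the question.

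Cross-validate the trace against α = 1, and the count against Kalman uncertainty, which may fit similarly. Evidence on how much treatment estimates move is thin, so report all four versions.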